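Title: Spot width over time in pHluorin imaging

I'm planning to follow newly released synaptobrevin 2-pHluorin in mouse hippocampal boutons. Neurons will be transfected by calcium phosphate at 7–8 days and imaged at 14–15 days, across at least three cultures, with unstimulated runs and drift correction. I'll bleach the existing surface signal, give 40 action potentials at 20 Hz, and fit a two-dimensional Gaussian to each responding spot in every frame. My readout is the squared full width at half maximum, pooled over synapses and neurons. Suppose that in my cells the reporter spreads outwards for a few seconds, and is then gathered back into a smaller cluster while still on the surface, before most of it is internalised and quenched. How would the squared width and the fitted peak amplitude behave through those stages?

Your two readouts are linked by the amount of fluorescent protein on the surface. For a roughly round Gaussian spot, integrated brightness is proportional to peak amplitude times squared width, so redistribution moves them in opposite directions, whereas quenching reduces their product.

One concern is that overexpression could saturate the partners that gather synaptobrevin back, leaving a freely spreading excess in bright cells. To hide the narrowing, that excess would have to dominate the signal in most neurons. Given that your reporter does recluster, variable expression is more likely to alter the size and timing of the changes than their direction. Plotting the narrowing against each neuron's expression level would show whether it matters.

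The other concern is overlap with internalisation. Losing molecules preferentially from the edge could narrow a spot without any gathering, and loss during real gathering could mask a recovery in amplitude. If squared width fell by 30%, for example, you would need to lose about 30% of the fluorescence over the same interval to cancel that recovery. Since most quenching comes later in your scenario, I would expect it to trim the rebound without removing it. Edge loss alone would not make the centre brighter.

You should therefore see amplitude climb during the two-second train as vesicles fuse. During spreading, squared width will rise, roughly linearly at first (with a slope of about 11 times the diffusion coefficient for free two-dimensional movement), while amplitude falls. During gathering, squared width will turn over and decline towards a floor set by cluster size and optical blur, while amplitude recovers at least partly and their product stays fairly steady. Finally, as the protein is internalised and reacidified, amplitude and integrated brightness will decay towards baseline with little further systematic change in width, until the spot is too dim to fit reliably.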